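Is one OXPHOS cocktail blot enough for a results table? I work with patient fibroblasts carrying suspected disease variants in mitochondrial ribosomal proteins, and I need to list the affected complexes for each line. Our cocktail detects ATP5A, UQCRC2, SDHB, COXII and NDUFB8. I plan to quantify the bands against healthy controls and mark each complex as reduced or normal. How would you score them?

Add a third category, "undetermined," and use it for complex IV whenever a normal COXII (MT-CO2) band is your only evidence. Although mtDNA encodes this protein, it can be preserved in mitoribosomal disease while the enzyme is deficient. Your table could therefore turn a combined defect into an isolated complex I defect.

To resolve those entries, measure respiratory chain activities and blot the nuclear-encoded subunit COX4. It migrates near NDUFB8, so use another membrane, or a different host species and fluorescence channel. Never use it as your loading control.

Score complex IV as deficient if activity is below your laboratory's reference range. Score its abundance as reduced if either COXII or COX4 is repeatedly below the control range. Reserve "unaffected in fibroblasts" for lines with normal activity and several normal subunits.

The evidence for this discrepancy comes from very few patients. COXII does fall in some mitoribosomal disorders, and COX4 is not proven to be always more sensitive, so compare both with activity in each line.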